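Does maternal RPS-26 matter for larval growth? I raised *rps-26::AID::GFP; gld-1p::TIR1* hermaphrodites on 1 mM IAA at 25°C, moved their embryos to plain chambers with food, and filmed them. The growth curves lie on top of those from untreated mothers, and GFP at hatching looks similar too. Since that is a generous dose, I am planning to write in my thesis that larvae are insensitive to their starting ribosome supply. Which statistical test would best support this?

That conclusion would mistake a failed depletion for insensitivity: your larvae hatched with normal protein levels. The *gld-1p* driver can do this however generous the dose seems, though it may suit other targets. Rebuild with homozygous *sun-1p::TIR1*, active in germline and early embryos, and treat mothers with 250 µM for 24 hours starting at L4. First confirm that hatchling fluorescence per area falls roughly 10-15% below same-strain controls. Then compare d(ln volume)/dt between 2.5 and 6 hours after hatching. Even that small deficit should slow growth, but it mostly disappears during L1.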